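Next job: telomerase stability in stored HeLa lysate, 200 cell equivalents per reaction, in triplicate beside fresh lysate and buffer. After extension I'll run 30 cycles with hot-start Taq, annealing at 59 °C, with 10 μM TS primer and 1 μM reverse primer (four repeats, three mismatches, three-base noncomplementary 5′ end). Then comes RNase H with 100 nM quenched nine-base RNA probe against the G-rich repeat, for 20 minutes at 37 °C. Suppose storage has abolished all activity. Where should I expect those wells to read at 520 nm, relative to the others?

I'll follow the repeat sequence, since that is what the probe needs. Fresh telomerase adds TTAGGG repeats to TS, the reverse primer copies them, and excess TS then drives production of single-stranded G-rich DNA. The probe binds that strand and RNase H cleaves it repeatedly. With dead telomerase, TS enters the PCR unextended. The lysate's own telomeres come along, but they lack an adjoining TS site for exponential amplification, and 200 cells supply very little target beside 100 nM probe.

Could 10 μM TS create a target through primer dimers? That concentration does favour artefacts, but they must both accumulate and bind the probe. TS-only products lack telomeric repeats. A dimer with the reverse primer is more credible, because copying that primer makes a G-rich strand. However, the copy inherits its mismatches, which interrupt the repeats and substantially weaken pairing with a probe only nine bases long at 37 °C. Hot start and annealing at 59 °C limit dimer formation, while the noncomplementary 5′ end discourages staggered products from growing into longer repeats. Dimers might appear on a gel, but they are unlikely to approach the fresh signal.

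Finally, the probe could be cut without any target by a ribonuclease that survives cycling. With only 200 cell equivalents, further diluted on the way to detection, I expect that contribution to be small. A stored-lysate reaction without RNase H would identify it if the background proved unexpectedly high.

I expect the fully inactive wells to read at or close to the buffer wells at 520 nm, and well below fresh lysate. The raw reading will not be zero, because quenching is incomplete, but after subtracting buffer there should be little or nothing left.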